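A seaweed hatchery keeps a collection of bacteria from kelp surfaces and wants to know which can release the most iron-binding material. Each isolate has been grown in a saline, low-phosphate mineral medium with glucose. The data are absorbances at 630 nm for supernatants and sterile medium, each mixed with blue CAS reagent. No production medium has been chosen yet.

Start with what sets the absorbance. Siderophores take iron from the dye, so the fractional color loss is u = (blank − sample)/blank. Within the linear range, u = kT/D, where T is the titer, D the dilution factor and k the slope for desferrioxamine B standards in equally diluted medium. Hence T = Du/k.

However, T depends on substrate, phosphate and culture age as well as the isolate. One culture therefore gives only a lower bound on capacity. That bound can be near zero on glucose for an organism that produces well on succinate, or the reverse. Ordering such bounds does not order capacities.

It follows that each isolate needs parallel glucose and succinate cultures without added iron, and preferably a third substrate. Measure on days 3, 5 and 9, and score the largest T, counting similar scores as tied.

Scarce phosphate can depress T too, by as much as about two thirds. Its interference with the dye can instead be handled after growth, by diluting sample and blank at least fivefold in water. Soil recipes may not suit kelp bacteria, so compare phosphate levels on a few isolates and keep the more productive one, provided weak signals survive dilution.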